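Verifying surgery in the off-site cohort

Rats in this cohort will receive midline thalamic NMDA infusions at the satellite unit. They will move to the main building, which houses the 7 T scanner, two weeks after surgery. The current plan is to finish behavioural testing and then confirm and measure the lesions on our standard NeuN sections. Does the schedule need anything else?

Bright T2 signal after NMDA comes from short-lived oedema. At one hour it exposes failed infusions while exaggerating size, though labs differ and anyone scanning early should check locally. These rats reach the scanner at two weeks, when that signal has gone.

1. Finish testing without scans, since the screening window will have closed.
2. Stain for NeuN as usual, because it shows a distinct lesion border.
3. Multiply summed NeuN-free areas by section spacing to obtain volume.
4. Exclude failures from these sections, which record the lasting damage.

Keep the histology-only plan.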